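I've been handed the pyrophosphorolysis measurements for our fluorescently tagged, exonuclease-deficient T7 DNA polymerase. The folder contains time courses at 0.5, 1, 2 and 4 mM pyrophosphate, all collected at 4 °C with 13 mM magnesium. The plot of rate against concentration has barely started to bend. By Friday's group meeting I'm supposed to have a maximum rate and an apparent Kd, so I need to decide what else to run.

I need points out to 12 mM, although magnesium pyrophosphate only stays dissolved to about 5. Still, the solid takes roughly half a minute to form. If pyrophosphate waits with the enzyme–DNA and magnesium goes in last, I can finish sampling by 20 seconds.

Should I then rescale for calculated metal occupancy? No, because nucleotide release is probably the bottleneck, so somewhat slower chemistry should hardly register. I'll fit one hyperbola to the raw rates. The precedent is thin and our tag could matter, so I'll time turbidity and look for sagging top points.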